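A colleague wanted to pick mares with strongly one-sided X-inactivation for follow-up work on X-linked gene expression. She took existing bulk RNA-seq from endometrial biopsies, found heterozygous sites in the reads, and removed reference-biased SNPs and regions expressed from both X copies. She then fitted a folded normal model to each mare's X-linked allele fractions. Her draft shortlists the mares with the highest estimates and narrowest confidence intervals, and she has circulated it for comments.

The essential addition is to put two autosomes from each biopsy, those best matching the X in size, through the very same pipeline. Keep the variant caller, depth thresholds and bias filters as they are. Fold each reference fraction to max(r, 1 − r), fit each chromosome separately with at least ten SNPs, and strike out any biopsy scoring 0.60 or more on either autosome.

As drafted, the ranking could favor the least trustworthy material. Some RNA-seq samples are imbalanced beyond the X, possibly because they contain more than one genotype, and these would rise toward the top. Bias filtering does not remove them. A narrow interval shows that an imbalance is well measured, but says nothing about its origin.

She should also plot the autosomes against each other and against the X, checking that the usual 0.50–0.60 baseline holds in her horses. Three raised values indicate a global effect, while one raised autosome suggests allelic effects that could reach the X too. Until this is done, the shortlist shows only X-linked allelic imbalance.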